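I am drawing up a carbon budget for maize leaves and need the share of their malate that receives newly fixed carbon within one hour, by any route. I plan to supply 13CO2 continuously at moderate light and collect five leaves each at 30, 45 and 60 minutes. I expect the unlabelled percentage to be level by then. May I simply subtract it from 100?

Yes. That subtraction becomes an upper bound when the target is photosynthetically active malate, because slowly labelled malate can double it relative to the early estimate. For that target, you would regress unlabelled malate on unlabelled aspartate (percentages, 0–20 s) and take 100 minus the intercept, assuming equally fast labelling. You would then check it against the plateau, as labs' findings differ.

Your budget covers every route, so the slow malate belongs in it. Keep your schedule and report 100 minus the mean unlabelled percentage at the plateau.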